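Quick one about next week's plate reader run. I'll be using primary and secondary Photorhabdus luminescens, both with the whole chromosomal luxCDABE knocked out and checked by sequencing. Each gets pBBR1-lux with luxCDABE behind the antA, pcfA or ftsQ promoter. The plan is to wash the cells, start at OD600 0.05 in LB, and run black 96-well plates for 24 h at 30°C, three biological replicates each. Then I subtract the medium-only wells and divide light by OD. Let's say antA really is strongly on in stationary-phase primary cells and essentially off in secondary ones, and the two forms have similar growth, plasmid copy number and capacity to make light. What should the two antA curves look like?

The luxCDABE operon makes both luciferase and its aldehyde substrate, so with the chromosomal copy gone, light per OD follows transcription of the plasmid copy. Read-through from the vector can give a little light even without an active promoter. But both forms carry the same construct, with similar copy number and capacity to make light, so that would add a small, similar baseline to each. It couldn't create or hide a strong on/off difference.

So the two antA curves should separate clearly. The primary curve should be low during exponential growth, climb steeply as the cultures enter stationary phase, and reach a high plateau or peak. It may sag late as the cells run short of energy, and any light carried over from the overnight culture should fade early on. The secondary curve should stay low and nearly flat throughout, though perhaps a bit above the medium-only wells. Expect the first few points to be noisy because you're dividing by a small OD, with the gap obvious by stationary phase in all three replicates.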